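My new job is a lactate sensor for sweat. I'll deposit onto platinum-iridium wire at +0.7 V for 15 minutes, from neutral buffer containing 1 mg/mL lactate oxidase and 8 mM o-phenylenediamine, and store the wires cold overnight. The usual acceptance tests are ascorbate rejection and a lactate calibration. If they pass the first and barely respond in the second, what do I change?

I'd be relying on a sparse supply of precursor both to build a wall and to embed a protein in it. Self-sealing coatings can manage the wall on very little, yet embed almost nothing. The reason isn't settled, though capture by precipitating polymer is a candidate.

My 8 mM bath might therefore leave most of the oxidase behind. I'd be inclined to call the enzyme fragile and order more, when it might never have entered the film.

With glucose oxidase, active loading can hinge on monomer concentration, however generous the enzyme-to-monomer ratio. Going from 300 to 10 mM can leave about a fiftieth of the sensitivity and nearly all the blocking, while a fivefold enzyme cut at 300 mM can cost nothing. Even there, labs differ, so for lactate oxidase this is only a suspicion.

To settle it, I'll hold the enzyme at 1 mg/mL and coat several wires each at 300, 100 and 8 mM. I'll compare lactate slopes, each divided by that wire's peroxide slope, then choose the bath giving the least ascorbate current relative to lactate current.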